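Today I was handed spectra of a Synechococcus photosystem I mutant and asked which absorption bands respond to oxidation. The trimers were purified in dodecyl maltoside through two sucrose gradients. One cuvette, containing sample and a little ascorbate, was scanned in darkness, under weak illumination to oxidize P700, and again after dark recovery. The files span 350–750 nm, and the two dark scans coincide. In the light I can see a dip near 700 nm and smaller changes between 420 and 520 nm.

I should subtract the dark scan directly from the illuminated scan, keeping both on their original scale. They describe the same material at the same concentration and path length, so everything unresponsive to light cancels.

The changes below 520 nm make me think briefly about carotenoid. When mutant and wild-type complexes are purified separately, they can bring along different amounts of loose carotenoid, even through two gradients. Their difference spectrum then suggests a pigment change that the mutation never caused. If that were my comparison, I would put both through a further gentle gradient and assign only what stayed the same.

But I have one cuvette, with nothing added or removed between scans. Whatever loose carotenoid it holds is present equally in both terms of the subtraction. The coinciding dark scans also show that no appreciable pigment was permanently bleached. I have no reason to repurify.

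My analysis will go as follows.

1. I will apply the same buffer baseline to all three scans and check that the illumination did not leak into the detector.
2. I will average the two dark scans, and use their difference to estimate noise and drift.
3. I will calculate ΔA(λ) = A_light(λ) − A_dark(λ).
4. If a relative scale is wanted, I will divide that whole curve by the dark red maximum. Normalizing each scan to its own area would distort the answer, because oxidation really does remove some red absorption.
5. I will list the positions and signs of features that clearly exceed the noise.

Bleaching near 700 and 430 nm is expected when P700 is oxidized. Other reversible features in the blue-green region could include neighboring pigments shifting in response to the charge, so I will be cautious about naming individual molecules. I can still report them as real light-induced changes in this sample.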